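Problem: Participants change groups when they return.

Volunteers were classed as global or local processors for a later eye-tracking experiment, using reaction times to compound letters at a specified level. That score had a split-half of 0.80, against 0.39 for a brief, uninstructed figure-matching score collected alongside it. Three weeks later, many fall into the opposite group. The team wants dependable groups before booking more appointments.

Likely cause: Directed letter bias agrees with itself within a visit but correlates only about 0.3-0.4 across visits. The bias itself shifts, so longer screening will not help.

Fix: Repeat the matching task, score median correct local minus global time, and correlate the visits. Undirected matching can retest near 0.7 despite a weaker split-half, which from so few trials sets no trustworthy limit, even after correction. This advantage is not firmly established, so bootstrap participants for an interval. If it holds, regroup using matching, which measures a different bias.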